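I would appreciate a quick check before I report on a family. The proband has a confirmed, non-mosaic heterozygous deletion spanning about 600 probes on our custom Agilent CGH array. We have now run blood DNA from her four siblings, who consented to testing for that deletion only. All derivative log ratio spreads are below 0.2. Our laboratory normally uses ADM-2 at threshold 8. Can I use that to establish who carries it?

An inherited heterozygous deletion halves the DNA available to each probe within it, pushing the log2 ratios towards −1. ADM-2 pools this evidence into a score that rises with both the depth of the shift and the square root of the number of probes.

A high threshold causes trouble when you are seeking variants of only a handful of probes, which can score below long, shallow artifacts. Your only target covers about 600 probes at a known position. On arrays this quiet, a carrier will score far above 8, so a lower threshold and extra probe filtering would add nothing.

Go ahead with your normal settings. Process the proband alongside her siblings as the positive control. For each sibling, look for a loss with matching boundaries and a similar mean ratio, and view the region as you would before any report. A flat profile around zero there indicates a non-carrier. Follow your usual confirmation policy, and state that the result addresses the familial deletion alone.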